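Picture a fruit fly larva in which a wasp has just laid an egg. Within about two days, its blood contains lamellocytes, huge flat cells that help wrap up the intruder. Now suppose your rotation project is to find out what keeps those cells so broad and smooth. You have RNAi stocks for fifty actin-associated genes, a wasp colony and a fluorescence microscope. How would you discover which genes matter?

Most people would reach for a lamellocyte marker driver, atilla-Gal4 or msnF9-Gal4. But these switch on only during differentiation, and RNAi does not remove protein already made. An important gene could look dispensable. What about general blood drivers? HmlΔ-Gal4 is off in lamellocytes, while Hemese-Gal4 misses most of the lymph gland and also acts in plasmatocytes.

The stock you want is Tep4-Gal4, Bloomington 76750. You may know it from progenitors, but it is active in lamellocytes too, where it outshines atilla-Gal4.

Cross it, preferably with UAS-Lifeact-GFP, to at least two hairpins per gene at 25°C. Make luciferase your negative control. For your positive control, knock down frl, Rac2 or Cdc42, and expect star-shaped cells. Resist choosing WAVE or Arp2/3. Losing those deforms plasmatocytes but leaves lamellocytes looking normal, so you would think a working screen had failed.

Infest the larvae and bleed them as third instars, leaving out prepupae, whose lamellocytes are bigger and more elongated. Give the cells an hour on glass coated with 0.5 mg/ml concanavalin A, fix them, and apply phalloidin and anti-Atilla. Measure area and circularity, which is 4π times area divided by perimeter squared. Count dorsal ruffles too, since capping protein loss increases them without altering the outline.

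Then, wherever you have an antibody, look at the target. You want nearly blank lamellocytes next to stained plasmatocytes, with Atilla and GFP levels unchanged.

How firm is all this? Depletion has been demonstrated for Frl and WAVE, so check other targets. The benefit of starting early is plausible but unproven, and the driver ranking rests on reporter brightness and omits Hemese-Gal4. You can compare drivers yourself using one nuclear reporter and background-normalized intensity in lamellocytes. If a hairpin makes lamellocytes scarce, try a later driver, because progenitors may need that gene. And before claiming an immune defect, test encapsulation.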